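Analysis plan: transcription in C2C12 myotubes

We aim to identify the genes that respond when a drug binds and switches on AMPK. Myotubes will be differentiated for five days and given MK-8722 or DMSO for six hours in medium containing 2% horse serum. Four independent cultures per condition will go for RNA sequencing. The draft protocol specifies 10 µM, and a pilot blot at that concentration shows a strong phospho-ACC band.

A gene list made at 10 µM could credit allosteric activation with changes caused by energy stress. That much MK-8722 can impair respiration, raising AMP and activating AMPK indirectly. A knockout would not separate the routes, since both need AMPK.

We will therefore settle the dose before sequencing.

1. Treat myotubes with 0.1, 0.3, 1, 3 and 10 µM for six hours in the planned medium, alongside DMSO and phenformin, the energy-stress control.
2. Blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172.
3. Sequence at the lowest dose that strongly phosphorylates both substrates while leaving Thr172 near baseline. We expect this to be about 1 µM or less.

Rising Thr172 phosphorylation will count as a warning. It is not proof of stress, because the drug can also shield that site from phosphatases.

The expected window rests on short exposures in a few cell types and has not been established for transcription, so we will also check oxygen consumption at six hours. We will not increase the dose to cover unmeasured serum binding.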